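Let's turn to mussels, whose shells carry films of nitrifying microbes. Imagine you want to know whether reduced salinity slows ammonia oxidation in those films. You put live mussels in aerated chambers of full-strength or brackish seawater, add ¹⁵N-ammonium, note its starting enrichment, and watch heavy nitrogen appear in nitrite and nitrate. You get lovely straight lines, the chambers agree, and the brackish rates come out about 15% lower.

Now, what else is a mussel doing in there? It is excreting ammonium, unlabeled. If it excretes more in brackish water, your tracer gets diluted faster, and microbes working just as hard make less labeled product. That could be your whole effect. Every replicate repeats the error, and the lines hardly curve.

So measure ammonium's labeled fraction all the way through, and divide your slope by the time average.

Or come at it from the other side. At both salinities, run matched chambers with the label on nitrite, and sample about four times. Call nitrite's mean labeled fraction f. Divide the rate of labeled nitrate gain by f, and you have nitrite oxidation. Multiply that by one minus f, add the rate of change in unlabeled nitrite, and you have ammonia oxidation. This assumes nitrite has no other sources or sinks, so check that its missing label reaches nitrate. If ammonium levels differ, compare first-order constants too.

Your 15% may hold up, or it may evaporate. Find out before you say "inhibition."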